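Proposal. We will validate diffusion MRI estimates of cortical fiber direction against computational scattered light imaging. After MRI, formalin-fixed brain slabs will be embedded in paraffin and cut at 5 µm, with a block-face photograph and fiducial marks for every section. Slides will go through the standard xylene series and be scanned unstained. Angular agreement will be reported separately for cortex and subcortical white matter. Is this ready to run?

Review. Registration is the usual objection to such work, but the photographs and fiducials provide for it.

My concern is that the reference method is assumed to be indifferent to sample preparation. Scattered light reports optical differences between a structure and whatever lies next to it. Replace or remove that neighbor, and the reference may cease to see what it is meant to verify.

Paraffin probably supplies some of that difference around fibers. Once xylene has removed it, white matter can still be measured, but cortical directions are swamped by noise. You would find good agreement below the cortex and poor agreement within it, and blame the MRI for a failure of the slides.

The reference scans should be taken in paraffin, where the signal is strong and gray matter yields orientations along with white. Staining a dewaxed slide regains only part of that information. Dry the sections below the wax's melting temperature, omit the solvents, and record a full rotation in 10–15° steps at a constant exposure chosen on the waxed tissue. The evidence for this is modest, so verify that adjacent sections agree with each other in cortex before comparing them with MRI, and leave the wax on until they do.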